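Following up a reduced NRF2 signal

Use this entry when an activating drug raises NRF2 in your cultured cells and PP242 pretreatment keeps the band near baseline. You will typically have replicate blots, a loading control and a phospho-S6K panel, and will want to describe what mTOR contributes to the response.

Such blots arise either because induction needs mTOR or because PP242 also hits something else. Phospho-S6K falls either way. In HEK293T cells the second explanation is likelier, since induction can persist under Torin1, rapamycin and starvation despite NRF2's short half-life. Support is limited and inconsistent between labs, so check your own system.

1. Compare those three treatments with PP242 and vehicle, with and without four hours of activator. Begin with 250 nM Torin1 and 20–100 nM rapamycin. Prioritize Torin1, an unrelated active-site inhibitor, because rapamycin inhibits mTOR incompletely.

2. Hold oxygen steady, as low oxygen can blunt induction.

3. Match PP242 and Torin1 on phospho-S6K and phospho-4E-BP1 suppression to make the comparison fair. Include phospho-AKT Ser473 for mTORC2 claims.

4. Subtract basal from activated NRF2, both normalized to loading, to allow for baseline shifts. Test each difference against vehicle's.

5. Call a PP242-only block probably off-target. If Torin1 shares it, mTOR is plausible and needs genetic confirmation.

6. Only then block degradation with 10 μM MG-132 for three to four hours, with and without inhibitor. Unimpaired accumulation argues against a synthesis defect.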